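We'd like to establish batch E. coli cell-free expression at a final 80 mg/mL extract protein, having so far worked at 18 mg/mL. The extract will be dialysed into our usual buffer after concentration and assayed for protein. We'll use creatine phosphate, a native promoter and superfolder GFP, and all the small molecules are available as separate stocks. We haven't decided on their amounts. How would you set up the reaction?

People usually fear that concentrating an extract also concentrates its salts, but your buffer exchange takes care of that.

I'd pay more attention to the fact that all your experience comes from a much more dilute mixture. Knowing that an ingredient is sufficient, or harmful in excess, is knowledge about the conditions where it was tested. With several times more active material present, the useful range can lie somewhere else.

That applies to your nucleoside triphosphates (NTPs). If you copy the familiar amounts and adjust only magnesium, you may lose about four fifths of your present yield, and then waste weeks remaking perfectly good extract. Why this happens is still open. Extra ATP alone also restores activity, so a simple shortage of transcription substrates is unlikely.

Build the reaction around an NTP level that rises with the extract. Two to three times the normal dose can win back much of the loss, although high doses inhibit reactions like your current ones.

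Make a separate stock for which 1× gives 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Start with 2×, 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and about 14 mM added magnesium. Compare 1×, 2× and 3× at both 18 and 80 mg/mL, going toward 6× only if yield keeps improving. Retune magnesium at the best level, counting what the extract brings in, and confirm on another day that the denser reaction prefers more NTPs.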